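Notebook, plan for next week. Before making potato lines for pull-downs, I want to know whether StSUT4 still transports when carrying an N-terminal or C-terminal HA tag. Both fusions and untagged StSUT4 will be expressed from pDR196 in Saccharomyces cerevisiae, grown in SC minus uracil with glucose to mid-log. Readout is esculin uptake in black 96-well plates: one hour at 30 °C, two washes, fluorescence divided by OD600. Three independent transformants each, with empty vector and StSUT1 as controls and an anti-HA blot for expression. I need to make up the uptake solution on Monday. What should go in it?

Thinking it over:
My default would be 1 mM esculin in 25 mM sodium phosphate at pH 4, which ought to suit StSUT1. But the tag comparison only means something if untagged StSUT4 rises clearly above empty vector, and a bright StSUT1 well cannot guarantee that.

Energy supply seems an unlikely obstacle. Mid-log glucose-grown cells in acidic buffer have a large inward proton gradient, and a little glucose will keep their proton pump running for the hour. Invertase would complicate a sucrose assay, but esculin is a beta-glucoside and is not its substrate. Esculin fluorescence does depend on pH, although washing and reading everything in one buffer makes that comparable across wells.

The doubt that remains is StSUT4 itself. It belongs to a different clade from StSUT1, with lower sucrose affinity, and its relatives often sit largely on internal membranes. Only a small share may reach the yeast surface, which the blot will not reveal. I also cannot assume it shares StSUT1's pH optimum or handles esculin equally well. Why, then, should I borrow a substrate concentration that suits StSUT1? Well below its Km, a carrier works at a small fraction of capacity, and if that capacity is already low, the signal could vanish into background. I would have three dark StSUT4 constructs beside a perfect positive control and know nothing about either tag.

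That argues for more esculin, but it doesn't tell me how much, or at what pH. Those details have only been found by trying. On the sparse experimental evidence so far, functional StSUT4 looks like empty vector at 1 mM, gives measurable uptake at 8 mM, and does better at pH 5 than in stronger acid. Findings elsewhere are mixed, so this needs confirming in my strain.

On Monday I will make 8 mM esculin with 10 mM glucose in 25 mM citrate at pH 5, checking that it dissolves completely, plus esculin-free buffer for washing. I will pilot untagged StSUT4 against empty vector at 8 mM and at dilutions down to 1 mM, including wells with 20 mM sucrose, which should partly inhibit real transport. I will compare the tags only where the untagged protein clearly exceeds its matched background.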